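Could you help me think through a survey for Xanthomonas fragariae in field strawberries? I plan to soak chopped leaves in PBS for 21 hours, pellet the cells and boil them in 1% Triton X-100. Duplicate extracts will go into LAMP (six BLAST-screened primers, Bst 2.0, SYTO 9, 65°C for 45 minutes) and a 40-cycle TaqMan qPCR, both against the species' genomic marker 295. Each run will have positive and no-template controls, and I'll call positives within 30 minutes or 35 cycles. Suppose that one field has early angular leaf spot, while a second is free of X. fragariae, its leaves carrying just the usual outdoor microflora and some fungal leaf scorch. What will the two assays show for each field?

The first question is whether early infection supplies enough target. A water-soaked lesion holds very roughly a million bacteria or more, which ooze from cut tissue during soaking. Recovering only 10% and testing 1% of the extract still gives about a thousand copies, against typical detection limits of tens to hundreds. Lesion-bearing tissue should therefore leave a useful margin.

Over 21 hours, saprophytes could multiply on leaf sap and outnumber the slow-growing pathogen. However, they do not remove its DNA from intact cells, and both assays tolerate a large excess of unrelated DNA. A false positive would require several matching primer sites, or matching primers and probe, which ordinary microflora and scorch fungi are unlikely to supply. Nonspecific LAMP products usually arise late, and the 30-minute cutoff limits them.

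Strawberry phenolics could inhibit amplification, but pelleting discards most soluble material. A 1 to 2 μl addition to a 25 μl reaction leaves Triton below 0.1%, which is generally tolerated. Losing a thousand-copy signal at the qPCR cutoff would take a delay of roughly five cycles or more.

The infected field should therefore be positive in both assays, at roughly 10 to 25 minutes and 20 to 30 cycles. The second field should be negative in both, despite its microflora and leaf scorch.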